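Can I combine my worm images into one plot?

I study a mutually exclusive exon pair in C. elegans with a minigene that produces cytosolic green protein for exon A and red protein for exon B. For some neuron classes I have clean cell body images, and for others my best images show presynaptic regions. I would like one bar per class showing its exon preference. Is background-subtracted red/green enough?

Freely diffusing reporter proteins need not give one ratio throughout a neuron. Fly motor terminals can favor the dominant exon more than somata do. That evidence concerns one gene, so test your worms for shifts in either direction.

Plot cell bodies and presynaptic regions separately, and image both with a color-reversed construct too. For each region, multiply red/green from your original by green/red from the reversed version, then take the square root to get calibrated B:A. A regional B/A difference that keeps its direction after reversal tracks the exon, while one that flips tracks the fluorophore.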